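Within minutes of meeting 50 µM S0859, cultured neurons can lose their responses to the inhibitory transmitter GABA. Yet people apply this compound to block bicarbonate transporters. If the network's activity changes, the transporters get the credit, although blocked GABA receptors could be responsible.

Now take bafilomycin, used to stop digestion in lysosomes and so reveal proteins sent there. After long treatment, a protein can pile up in the Golgi instead, probably because the drug also stalls its exit. You then underestimate delivery to lysosomes.

In both cases, the tool disturbs a second process feeding the same measurement, and we read the result as though it had done just one thing. Try that thought on a recording plan.

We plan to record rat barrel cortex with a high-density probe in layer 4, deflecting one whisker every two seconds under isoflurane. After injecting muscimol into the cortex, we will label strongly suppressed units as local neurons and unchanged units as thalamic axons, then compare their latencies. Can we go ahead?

Muscimol is our tool, local firing its target, and incoming thalamic firing the process assumed untouched. But cortex feeds back to thalamus, and the axons might carry receptors for the drug. If either route matters, and neither is established, axons will join our cortical group and distort its latencies.

Not yet, then. In mouse visual cortex, muscimol can reduce thalamic axon firing by about 80%. Findings differ between labs, and in rat this is a suspicion to test. Replace "unchanged" with "still firing where neighbouring neurons have almost stopped". Because incompletely silenced neurons also keep firing, demand independent evidence: average each unit across all channels and look for a brief spike followed by a widespread second peak lasting over a millisecond. Leave conflicting cases unclassified. Finally, silence the whisker thalamus with tetrodotoxin, and see whether your candidates' remaining spikes disappear.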